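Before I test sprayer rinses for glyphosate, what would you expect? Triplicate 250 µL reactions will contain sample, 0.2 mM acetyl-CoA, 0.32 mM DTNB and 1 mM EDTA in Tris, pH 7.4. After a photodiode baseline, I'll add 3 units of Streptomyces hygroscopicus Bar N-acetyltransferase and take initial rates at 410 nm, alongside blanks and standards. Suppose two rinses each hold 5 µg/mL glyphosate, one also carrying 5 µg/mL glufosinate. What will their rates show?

I'll start with what each herbicide experiences in the well. During the baseline, both sit intact in Tris. Neither has a thiol, so DTNB ignores them, and any free CoA in the acetyl-CoA reacts before the measurement begins. New colour then depends on something accepting an acetyl group and releasing more CoA.

Now Bar arrives. It is phosphinothricin acetyltransferase, and its active site recognises L-glufosinate, a glutamate analogue with a primary amine. Glyphosate has a different skeleton and a secondary amine, and is not a useful substrate. It drifts past the enzyme and is still glyphosate when the reading ends. Acetylating it takes a different enzyme, glyphosate N-acetyltransferase, or GAT.

L-glufosinate, meanwhile, is acetylated at once. I make 5 µg/mL roughly 25 to 28 µM, half of it reactive if the product is the usual racemate. That would give a final absorbance of roughly 0.18 per centimetre, before allowing for dilution into the reaction. Will any be left when the rate is measured? There are only a few nanomoles at most, and 3 units nominally turn over 50 nanomoles per second at saturation. Even well below saturation, the reaction could finish within seconds, so a late reading might show only a raised plateau.

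I therefore expect the glyphosate-only rinse and all glyphosate standards to match the blank. The mixed rinse should give a quick rise that levels off, due entirely to glufosinate. As planned, the assay would call a glyphosate-contaminated sprayer clean. I would replace Bar with an engineered GAT and confirm the response with glyphosate standards, a spiked rinse and a glufosinate-only control. If glufosinate also matters, I would keep Bar for a separate reaction, with less enzyme and its own glufosinate curve.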